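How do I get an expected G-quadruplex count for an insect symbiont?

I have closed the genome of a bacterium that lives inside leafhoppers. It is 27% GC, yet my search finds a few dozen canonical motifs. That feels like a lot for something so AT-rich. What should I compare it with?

Chance motifs form mostly where guanines are concentrated, and AT-rich genomes often contain G-rich stretches a kilobase or longer. Whole-genome randomization erases those stretches, making ordinary counts look exceptional.

So compare yours with about 1,000 copies in which each 1-kb window has been shuffled in place, keeping its dinucleotides. Search both strands of every rejoined copy. Your p-value is (1 + copies matching or beating your count)/(1 + copies). Claim enrichment only if this test supports it, and be prepared for a genome-wide excess to vanish.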